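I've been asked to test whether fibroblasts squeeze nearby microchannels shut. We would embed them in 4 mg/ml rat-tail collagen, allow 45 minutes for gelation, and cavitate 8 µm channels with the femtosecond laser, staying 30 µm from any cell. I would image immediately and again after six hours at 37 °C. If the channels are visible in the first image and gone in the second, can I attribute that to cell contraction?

The design assumes that an opening would stay put if nothing acted on it. Yet it is made by briefly inflating a material that has only just come together. An immature solid may give that space back unprompted, and anything else under study would get the credit.

My first image could simply show bubbles, which last from tens of seconds to two hours. By the second they would be gone, and channels in newly gelled collagen close at that point with no cells present, probably because the network is not yet strong enough. I could report powerful contraction from fibroblasts that had done nothing.

So no, I couldn't. Collagen can be set and still too young to cavitate. I'll age the gels in medium for about 24 hours before writing, which gives lasting 8 µm channels in this collagen without cells. Embedded fibroblasts may remodel it during the wait, so I'll calibrate in both seeded and cell-free gels of that age. My baseline will be a reflectance image taken after the gas clears, with 0.5 µm beads to confirm continuity. I'll credit the cells only with narrowing beyond that in the cell-free controls.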